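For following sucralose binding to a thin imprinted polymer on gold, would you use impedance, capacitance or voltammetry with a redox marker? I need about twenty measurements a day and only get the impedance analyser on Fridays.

I'd use voltammetry with a redox marker, since you can run it daily and sucralose isn't readily electroactive.

1. Record a stable baseline in 5 mM ferricyanide with 0.1 M KCl, using DPV from +0.5 to -0.1 V versus Ag/AgCl with 50 mV pulses.
2. Incubate with sample for 10 to 15 minutes, then rinse briefly and consistently.
3. Remeasure and plot the percentage drop against concentration, alongside blanks and a nonimprinted control.

Staggering three or four electrodes makes twenty measurements comfortable. Keep ferricyanide exposure short because it can slowly etch gold, and try 1 mM ferrocenemethanol if blanks drift. A thin extracted film may hinder it too little to show binding, so first check that a sucralose standard still lowers its peak.

Use Fridays to confirm that charge transfer resistance tracks binding. Capacitance is better for films that block the marker completely, but you'd need more analyser time.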